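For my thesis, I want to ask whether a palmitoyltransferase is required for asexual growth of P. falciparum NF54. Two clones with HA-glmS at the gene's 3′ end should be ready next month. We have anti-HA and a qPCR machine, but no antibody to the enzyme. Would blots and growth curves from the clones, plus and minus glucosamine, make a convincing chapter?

Add plain NF54, and use qPCR to compare it with your clones. Tagging can itself push expression up. For pfut in 3D7, the increase exceeds twofold, enough for a convincing knockdown to finish only slightly below normal. Evidence for other genes and strains is thin, and your HA blots cannot check yours because NF54 lacks the tag.

Keep NF54 and both clones with and without 5 mM glucosamine. Follow growth for three cycles, making sure treatment does not affect NF54. At around 120 hours, extract RNA from matching stages. Run efficiency-corrected RT-qPCR with primers inside the coding region, normalised to a stable reference transcript.

Give three numbers per clone: its untreated level relative to untreated NF54, the fraction left after treatment, and those two multiplied together. The last is the remaining expression relative to NF54. RNA only approximates protein, so say so, and keep the HA blots to show that the protein responds.

If treated clones remain near the NF54 level, plan a conditional deletion before writing that the enzyme is unnecessary.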